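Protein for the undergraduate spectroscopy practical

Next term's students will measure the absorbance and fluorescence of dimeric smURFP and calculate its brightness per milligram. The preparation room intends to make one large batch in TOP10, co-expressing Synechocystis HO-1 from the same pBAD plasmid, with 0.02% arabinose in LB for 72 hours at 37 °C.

That arabinose dose is high enough to leave most chains without biliverdin, HO-1 notwithstanding, so students could underestimate brightness severalfold.

1. Set up trial cultures at 0.002% and 0.02%, because the weaker dose can move loading from roughly 20% to roughly 90%.
2. Purify each and read A642/A280, which reflects loading, since the size of the gain still needs confirming.
3. Measure both yields, as weaker induction is expected to cost protein.
4. Make the class batch at 0.002% if its ratio is better and there will be enough for every bench.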